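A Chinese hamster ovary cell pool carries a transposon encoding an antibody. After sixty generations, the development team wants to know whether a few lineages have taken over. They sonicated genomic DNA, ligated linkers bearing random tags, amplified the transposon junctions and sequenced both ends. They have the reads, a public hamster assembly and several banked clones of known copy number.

The public assembly was not built from this pool, and every read from one insertion covers the same flank. If that flank differs from the assembly by over 5%, its reads fail a 95% BLAT identity filter together. A site with true share p and read survival s then appears as sp/(sp + 1 − p), assuming the others survive. As s approaches zero, even the leader disappears.

Therefore, align with BWA-MEM without an identity cutoff. Require three exact genomic bases at the junction, 60 aligned bases and high mapping quality in repeats.

Next, N molecules falling on L equally likely shear lengths occupy about L(1 − exp(−N/L)) of them. This levels off, so large clones are undercounted, even after statistical correction. The tags, or unique molecular identifiers (UMIs), offer far more possibilities. Divide each site's distinct UMIs by the sum over all sites, and cross-check with read fractions.

The evidence comes from one cell line, with reference divergence only the suspected cause. Test your settings on the banked clones, expecting k copies to give k sites near 1/k each.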